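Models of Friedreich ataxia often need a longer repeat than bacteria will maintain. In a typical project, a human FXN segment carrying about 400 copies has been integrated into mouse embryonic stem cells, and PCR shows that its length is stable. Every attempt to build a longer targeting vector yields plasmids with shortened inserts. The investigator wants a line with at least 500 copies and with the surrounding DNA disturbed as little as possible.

The identity of the repeat decides the enzyme, and this is the FXN triplet. A Cas9 nickase is attractive because it spares the flanks and expands the C9orf72 hexanucleotide, but at FXN it may yield nothing. Use wild-type Cas9 to make one double-strand break beside the integrated tract. Most clones keep their length, while a few percent gain roughly 100 to 250 copies.

Choose a guide that cuts unique DNA about 15 bp from the repeat. Precomplex 120 pmol of Cas9 protein with 230 pmol of guide RNA and electroporate two million cells, without donor or selection. Plate on feeders, move to gelatin after two days, and pick 200 to 300 colonies on day ten. Subclone untreated cells too.

Screen by PCR beside parental DNA, and confirm larger products by long-read sequencing. Sequence both flanks, since small indels are usual, and retain cut but unexpanded siblings as controls.

The evidence is thin and results differ between laboratories, so check the expansion rate on your first plate before committing to the rest.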